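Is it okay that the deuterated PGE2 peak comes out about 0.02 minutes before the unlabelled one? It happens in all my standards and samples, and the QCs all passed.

Yes, that is normal, and you don't need to change anything. Deuterated compounds usually elute slightly ahead of their unlabelled counterparts on reversed-phase columns because they interact a little more weakly with the stationary phase. A lead of 0.02 minutes is just over a second, which is typical for PGE2-d4.

The shift would only matter if the two peaks were far enough apart to experience different ion suppression. With peaks several seconds wide, yours still largely overlap, and the consistent offset and passing QCs support using the data as they are.

Just make sure each integration window captures the whole peak, and note the usual offset in your method. It makes a handy identity check, since a sample peak with a noticeably different offset may be an isomer or interference.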